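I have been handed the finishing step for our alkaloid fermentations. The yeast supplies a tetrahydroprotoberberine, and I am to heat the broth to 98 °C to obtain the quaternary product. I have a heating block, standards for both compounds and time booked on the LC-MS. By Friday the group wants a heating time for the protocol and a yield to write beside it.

Which compound tells me I am done? It has to be the product, because the substrate vanishes early, probably into intermediates that finish oxidizing slowly. Quitting at four hours could leave me a quarter of what 36 would give. I will therefore follow capped replicates over two days, longer if needed, until product is flat across many hours, and call nothing lost before then. I also need an unheated sample, since my molar yield is product gained over starting substrate. Anything from a third to about 80% is plausible, so I cannot borrow a number.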